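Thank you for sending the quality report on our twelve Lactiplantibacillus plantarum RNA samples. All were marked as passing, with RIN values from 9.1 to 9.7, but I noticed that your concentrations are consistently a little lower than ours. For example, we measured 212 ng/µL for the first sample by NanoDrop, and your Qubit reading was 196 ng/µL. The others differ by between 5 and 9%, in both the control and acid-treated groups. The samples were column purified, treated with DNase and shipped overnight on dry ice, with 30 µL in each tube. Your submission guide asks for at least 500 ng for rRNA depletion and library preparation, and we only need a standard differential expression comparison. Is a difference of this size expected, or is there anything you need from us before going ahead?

Yes, a difference of 5 to 9% is expected, and we don't need anything further from you before going ahead.

NanoDrop measures everything that absorbs at 260 nm, including free nucleotides and any DNA fragments left after DNase treatment. Qubit uses a dye selective for RNA, so it commonly reads a little lower. Your readings agree well for the two methods.

- There is plenty of material. Your first sample contains about 5.9 µg in 30 µL by our measurement, nearly twelve times the 500 ng required, so one library needs only about 2.6 µL.
- The RNA is in excellent condition. RIN values of 9.1 to 9.7 show that it came through extraction and shipping intact.
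- The comparison will be unaffected. The offset appears in both control and acid-treated samples, and differential expression analysis normalises for differences in library size.

We will use the Qubit values to set the input for rRNA depletion and library preparation, and those are the concentrations to quote in your methods. If you kept any RNA, store it at −80 °C for any follow-up RT-qPCR.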